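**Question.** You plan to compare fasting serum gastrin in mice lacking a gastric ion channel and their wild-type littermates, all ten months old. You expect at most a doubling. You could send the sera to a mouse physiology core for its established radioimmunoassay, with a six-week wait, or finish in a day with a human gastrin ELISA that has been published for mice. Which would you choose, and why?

**Model answer.** Age differences can confound gastrin comparisons, but these animals are all the same age.

The weightier issue is that the quicker route transfers a selective detector to a related target. Whatever lacks the recognised feature is scored as though it weren't there. Thus TEX14 staining, reliable for mature connections between ovarian germ cells, misses many of the early ones because they don't yet carry that protein.

Mouse gastrin could be similarly underdetected by antibodies chosen for the human hormone. A doubling might disappear, and the channel would be judged irrelevant to gastrin regulation.

I would choose the radioimmunoassay, confirming that it is validated for raised mouse gastrin. Publication in mice doesn't prevent a human ELISA from missing even established hypergastrinaemia, although this is known for only one kit, and sensitivity or background may be responsible instead. If time forced me to try the ELISA, I would supplement spikes and dilutions with sera from four known hypergastrinaemic mice and four matched normals. Without clear separation of about the expected size, I would reject the run and send reserved aliquots to the core.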